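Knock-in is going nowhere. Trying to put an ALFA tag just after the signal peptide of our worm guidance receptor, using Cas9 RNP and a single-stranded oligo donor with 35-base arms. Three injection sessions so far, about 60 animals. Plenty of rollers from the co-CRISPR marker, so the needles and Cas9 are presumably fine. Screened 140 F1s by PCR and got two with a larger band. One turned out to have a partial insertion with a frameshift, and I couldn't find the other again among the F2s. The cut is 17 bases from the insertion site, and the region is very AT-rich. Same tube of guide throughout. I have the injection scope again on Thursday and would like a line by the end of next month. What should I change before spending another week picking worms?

Change the guide if you can, because 17 bases from cut to insertion is the likeliest problem. Oligo repair falls off steeply beyond about 10 bases, and rollers only show that the marker guide works.

1. Check cutting before Thursday. Sequence the target PCR from 10 to 20 rollers, using leftover lysates, and look for mixed traces at the cut. Frequent indels point to distance or donor design. Few or none mean you need fresh or different guide.
2. Order a guide cutting within about 5 bases. If there is no suitable PAM, move the tag to your existing cut, provided it lies in coding sequence a few residues beyond signal peptide cleavage and outside a folded domain. Otherwise, Cas12a suits AT-rich DNA.
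3. Redesign the donor. Silently disrupt the PAM or seed to prevent recutting. If a gap remains, recode it so repair cannot finish before reaching the tag, and count the arms from outside the recoded stretch. Extend them to about 50 bases for this AT-rich region, and order a purified oligo.
4. Favor the target in the mix. Start near 250 ng/µl Cas9 and 100 ng/µl donor, with target guide in about threefold excess over marker guide. Assemble the RNP for 15 minutes at 37°C before adding DNA.
5. Screen the two or three plates with the most rollers, including nonrolling siblings. Single F1s and let them lay before lysis. Use a tag-specific primer as well as flanking primers, then sequence across the whole insert in homozygotes.

Your lost positive may have been mosaic or a PCR artifact, but if the plate survives, test pools with the tag primer.

If new reagents won't arrive by Thursday, I'd delay a week, since injection to verified homozygotes takes only two to three weeks. Should that round fail, insert a proven guide site first and tag it in a second round, or order the strain commercially, though either may stretch your deadline.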